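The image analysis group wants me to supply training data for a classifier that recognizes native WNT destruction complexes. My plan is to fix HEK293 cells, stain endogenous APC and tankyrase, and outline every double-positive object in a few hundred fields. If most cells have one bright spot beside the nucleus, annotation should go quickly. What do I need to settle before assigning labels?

I should co-stain E1B-55k before labeling anything. In HEK293, this resident adenoviral protein drives endogenous APC, tankyrase, AXIN1 and DVL2 into large perinuclear bodies, so double staining doesn't establish a native complex. Position alone doesn't establish an artifact either. Labs' results differ, so I'll score about 100 of our cells and repeat after E1B-55k knockdown. If we have the bodies, I expect them to carry E1B-55k and mostly disperse. I'll then label them as E1B-55k-dependent and draw the native training examples from a line lacking that protein.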